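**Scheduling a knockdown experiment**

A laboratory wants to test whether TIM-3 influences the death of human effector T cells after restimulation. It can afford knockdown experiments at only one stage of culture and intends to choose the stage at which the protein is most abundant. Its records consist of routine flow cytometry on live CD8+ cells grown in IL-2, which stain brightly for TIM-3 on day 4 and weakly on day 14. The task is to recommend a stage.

These records cannot rank abundance. Older effectors may retain TIM-3 internally, gaining protein overall while displaying less, and knockdown depletes the internal pool too.

Before choosing, surface-stain two aliquots from each day, fix and permeabilize both, and restain only one with the same conjugate to measure the total. Subtract matched backgrounds and calculate late/early ratios separately for surface and total signal in each donor. A total ratio above one favors day 14, even if surface staining falls. Because the supporting evidence is limited and the assay needs validation, confirm the ranking by immunoblotting whole-cell lysates.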